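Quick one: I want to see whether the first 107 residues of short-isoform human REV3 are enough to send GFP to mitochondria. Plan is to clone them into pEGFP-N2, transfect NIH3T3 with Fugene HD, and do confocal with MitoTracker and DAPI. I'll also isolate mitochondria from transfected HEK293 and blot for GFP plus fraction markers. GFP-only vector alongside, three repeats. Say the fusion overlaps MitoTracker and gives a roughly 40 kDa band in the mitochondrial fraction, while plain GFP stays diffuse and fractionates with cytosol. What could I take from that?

Let's start with what separates our two constructs. The promoter, fluorophore and handling are shared, and the fusion adds 107 residues, or roughly 12 kDa. With 27 kDa of GFP and a short linker, we expect about 40 kDa, so the band fits the fusion. It doesn't demonstrate presequence cleavage, although we could miss a small trim on the gel.

Now, what does plain GFP fail to cancel? It accounts for cytosol carried into the mitochondrial pellet, but it is very soluble, whereas a fragment cut from a large protein might aggregate and sediment by itself. That could fool our blot. To fool the imaging too, the aggregates would have to trace the MitoTracker network in a second cell line, with no centrifugation involved. Aggregates usually form separate puncta or a perinuclear clump, so overlap along mitochondrial tubules makes that explanation unlikely.

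We should also ask whether the fusion sits on the outer membrane. Confocal imaging can't readily separate the surface from the interior, and both end up in the same pellet. Plain GFP doesn't help, because any surface affinity would come from the added residues. In principle, all our signal could be outside. But even then, those residues would have brought GFP selectively to mitochondria, which is what we set out to test. The distinction matters once we claim import or access to mitochondrial DNA.

So, with clean fraction markers, we can conclude that these 107 residues are sufficient to target GFP to mitochondria in these cells. We haven't established which mitochondrial compartment it reaches, whether the segment is necessary, or where native full-length REV3 goes. If we later want to claim import, we can treat intact mitochondria with proteinase K, with and without detergent, using Tom20 and a matrix protein as references, and add outer-membrane rupture to test for the matrix specifically.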